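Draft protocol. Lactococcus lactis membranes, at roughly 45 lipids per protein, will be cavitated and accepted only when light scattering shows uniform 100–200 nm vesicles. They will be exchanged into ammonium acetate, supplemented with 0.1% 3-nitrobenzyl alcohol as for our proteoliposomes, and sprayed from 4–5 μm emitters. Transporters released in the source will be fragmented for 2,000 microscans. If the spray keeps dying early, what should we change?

Comments. Oversized fragments from poor homogenisation would be the usual suspect, but the light-scattering criterion excludes them.

What remains is a formulation carried from a sparsely loaded system to a densely loaded one. Closely packed particles can clump after passing inspection, and a recipe aimed at stripping away abundant carrier needn't protect against that.

Here the carrier is lipid, and there is far less of it than in the proteoliposomes. Strong supercharging is probably unnecessary, while aggregation may be stopping the spray. Swapping emitters would then consume the preparation without completing an identification.

Scale the supercharger to the lipid-to-protein ratio. Plain glycerol, though routinely removed, is strong enough to release complexes from similarly dense bacterial vesicles and also keeps them spraying. Whether Lactococcus responds likewise needs a test.

1. Prepare fresh vesicles at about 300 μg/mL protein in 500 mM ammonium acetate, omitting the nitrobenzyl alcohol.
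2. Include 5% (v/v) glycerol in one half only.
3. Spray both with the same emitter size, position and voltages.
4. Continue with glycerol if it resolves more complexes without collision-cell activation and lasts all 2,000 microscans.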